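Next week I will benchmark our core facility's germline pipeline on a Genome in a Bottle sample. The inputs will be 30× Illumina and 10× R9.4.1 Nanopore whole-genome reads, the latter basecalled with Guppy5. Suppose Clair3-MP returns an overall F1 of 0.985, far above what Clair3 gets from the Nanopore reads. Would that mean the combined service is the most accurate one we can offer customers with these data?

It would show only that you had beaten the weaker platform. The comparison that matters is with Illumina alone, and at these depths Clair3-MP has around three times the error of Illumina-only Clair3. Your supposed F1 of 0.985 is an error of 0.015, so the short reads alone might reach about 0.995. Both scores look excellent, which makes the gap easy to overlook.

Results do vary between laboratories, so add that missing arm to your benchmark. Confirm that your reference sample was excluded from the models' training, then run your best short-read caller on the same 30× reads. One chromosome will do. Score all three callsets over the same confident regions, with SNPs and indels reported separately. Then calculate (1 − joint F1)/(1 − best single-platform F1). Above one, combining has made things worse. Near one, repeat on a different subsample.

Make Illumina-only calling your default for this coverage, and offer the combined service only for variant types and regions where the ratio is under one.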